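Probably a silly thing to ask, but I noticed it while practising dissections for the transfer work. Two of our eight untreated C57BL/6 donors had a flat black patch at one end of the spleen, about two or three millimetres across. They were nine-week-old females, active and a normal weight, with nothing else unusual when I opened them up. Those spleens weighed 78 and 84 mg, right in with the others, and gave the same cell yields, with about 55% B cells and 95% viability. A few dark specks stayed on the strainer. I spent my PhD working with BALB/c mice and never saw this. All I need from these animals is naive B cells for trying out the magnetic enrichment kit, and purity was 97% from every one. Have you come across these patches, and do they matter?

Those patches are almost certainly splenic melanosis, a harmless collection of melanin-containing cells that is well recognised in C57BL/6 mice. It typically appears as a flat black area at one end of the spleen. BALB/c mice are albino, which is why you never saw it, and the specks on the strainer are just bits of pigmented tissue.

It doesn't matter for your purposes. Your weights, yields, viability and purity are all normal, so use cells from all eight donors. There's no need to trim the patches off. Just note them in your dissection records and carry on with the enrichment.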